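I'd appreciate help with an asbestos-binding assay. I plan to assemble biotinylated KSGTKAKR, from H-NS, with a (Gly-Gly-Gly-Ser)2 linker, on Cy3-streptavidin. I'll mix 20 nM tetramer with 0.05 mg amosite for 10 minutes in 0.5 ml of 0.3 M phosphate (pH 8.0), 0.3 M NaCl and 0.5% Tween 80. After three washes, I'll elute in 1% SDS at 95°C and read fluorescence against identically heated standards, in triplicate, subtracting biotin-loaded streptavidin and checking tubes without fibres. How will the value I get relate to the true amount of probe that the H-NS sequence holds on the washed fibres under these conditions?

Let's put the eluate beside the standard and ask what differs. Cy3 brightness depends on its surroundings, so heating and SDS could change the signal per molecule. With standards made from the same labelled streptavidin, heated in the same SDS solution and read at the same temperature, that change cancels. Only the sample has met amosite, though, and its fibres could scatter light or release iron. We have just 0.05 mg of a poorly soluble silicate, briefly heated, so substantial quenching is unlikely, and spinning out the fibres removes the scatter.

The standard also never has to leave a surface, so incomplete elution would make us read low. However, hot 1% SDS coats and unfolds proteins and breaks up streptavidin. Even if some cationic peptide stays on the mineral, the dye is on the streptavidin, which should come away. A large retained fraction is unlikely, and a second elution would confirm that.

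Now we examine the subtraction. Biotin-loaded streptavidin has the same protein, dye and occupied binding sites, but lacks the linker as well as the H-NS sequence. The linker would need appreciable affinity of its own to mislead us, which is improbable for a short, uncharged glycine and serine chain in high salt and Tween. Background binding might differ slightly between probe and control, but those conditions should keep it small, and the fibre-free tubes reveal any probe carried on the plastic.

We should therefore get a value close to the true amount of peptide-dependent probe on the washed fibres, perhaps slightly low through elution and handling losses. We add 10 pmol of tetramer, so even a few percent retained should be readily measurable. The result is in moles of tetramer remaining after three washes, which is the quantity you asked about, and the assay is sound as planned.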